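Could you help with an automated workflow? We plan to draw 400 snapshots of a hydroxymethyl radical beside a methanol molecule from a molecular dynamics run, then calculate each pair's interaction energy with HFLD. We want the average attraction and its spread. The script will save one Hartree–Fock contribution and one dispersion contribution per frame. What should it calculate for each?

A rushed script would let the restricted determinant, needed only for dispersion, dictate both terms. Default to counterpoise-corrected unrestricted (UHF) energies plus quasi-restricted dispersion. That improves halobenzene cation–water energies, but for small radicals like yours, references tie on average, with errors near 2 kcal/mol. Log ⟨S²⟩ for pair and radical, because strong contamination may make UHF worst, though evidence is scant. Regardless, test UHF, restricted open-shell and quasi-restricted totals against converged CCSD(T) on a representative frame. Keep UHF if adequate, adopt a clearly closer restricted reference, or use DLPNO-CCSD(T) if all miss.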